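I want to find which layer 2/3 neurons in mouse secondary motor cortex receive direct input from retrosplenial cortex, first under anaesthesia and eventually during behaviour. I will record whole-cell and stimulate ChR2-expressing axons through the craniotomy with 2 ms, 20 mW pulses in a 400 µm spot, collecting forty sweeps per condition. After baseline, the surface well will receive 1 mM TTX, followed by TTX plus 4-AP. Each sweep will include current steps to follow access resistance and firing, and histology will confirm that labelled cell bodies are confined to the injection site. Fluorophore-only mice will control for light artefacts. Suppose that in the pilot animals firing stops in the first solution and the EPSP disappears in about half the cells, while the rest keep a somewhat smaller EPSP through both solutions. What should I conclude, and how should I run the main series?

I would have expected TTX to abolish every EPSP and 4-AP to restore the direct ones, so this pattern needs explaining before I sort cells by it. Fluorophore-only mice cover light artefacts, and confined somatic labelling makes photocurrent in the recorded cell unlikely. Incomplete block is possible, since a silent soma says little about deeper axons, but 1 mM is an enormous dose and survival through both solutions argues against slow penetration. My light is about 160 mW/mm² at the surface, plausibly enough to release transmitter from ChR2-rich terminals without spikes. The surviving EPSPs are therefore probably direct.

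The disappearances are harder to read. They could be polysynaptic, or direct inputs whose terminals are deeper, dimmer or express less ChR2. Reporting them as having no detectable direct input allows for both possibilities, and makes one half a probable lower bound.

What job is left for the second solution? The purpose of 4-AP is to let terminals release transmitter once spikes are blocked, and my light appears to achieve that already. Every cell received the same classification with and without it. Keeping it would lengthen difficult recordings and put a convulsant on the cortex for no evident gain.

I will therefore run the anaesthetized series with baseline followed by 1 mM TTX alone, counting EPSPs that outlast firing as monosynaptic. In a few cells I will finish with glutamate antagonists to confirm that the remaining response is synaptic. Since a relay takes extra time, I can then compare the two groups' pre-drug onset latencies and set a cutoff between them. Provided they separate well, that cutoff will classify cells in behaving mice under the same light, without any drugs.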